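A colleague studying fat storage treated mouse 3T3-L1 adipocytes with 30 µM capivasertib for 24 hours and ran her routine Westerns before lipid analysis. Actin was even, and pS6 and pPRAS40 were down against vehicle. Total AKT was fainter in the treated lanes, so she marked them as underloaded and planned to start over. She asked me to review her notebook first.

An AKT band reflects both how much lysate was loaded and how much AKT the cells contained, and prolonged ATP-competitive inhibition can reduce the latter. Her even actin argues against underloading, so starting over looks unnecessary, provided viability holds.

She should normalize each band to actin, compare it with vehicle, and accept cultures with reduced pS6 and pPRAS40 whether AKT drops or stays level. A pilot in these adipocytes should set the thresholds and the direction of pAKT, which generally increases with such drugs but sometimes decreases.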